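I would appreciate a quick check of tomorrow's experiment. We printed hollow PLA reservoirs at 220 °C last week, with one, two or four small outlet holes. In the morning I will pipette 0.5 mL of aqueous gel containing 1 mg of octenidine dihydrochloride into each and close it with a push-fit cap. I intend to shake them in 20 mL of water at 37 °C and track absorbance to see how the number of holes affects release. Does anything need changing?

Go ahead as planned. Octenidine can lose much of its water solubility when it is itself heated to about 220 °C, and then a surfactant medium checked against heated drug is the better start. Only your empty shells went through the printer, so the salt is unchanged and 20 mL of water is ample for 1 mg.

Read at 280 nm with aqueous standards, using reservoirs of drug-free gel as blanks. Replace each sample with warm water, include the withdrawn drug in your cumulative totals, and divide by the measured dose.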